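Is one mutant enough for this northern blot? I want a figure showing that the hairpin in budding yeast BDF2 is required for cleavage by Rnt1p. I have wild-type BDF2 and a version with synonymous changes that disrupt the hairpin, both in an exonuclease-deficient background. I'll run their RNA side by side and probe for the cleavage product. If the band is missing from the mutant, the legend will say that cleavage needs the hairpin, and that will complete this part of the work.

The band on such a blot appears because Rnt1p cuts the transcript and the exonuclease defect lets a normally short-lived fragment accumulate. Its presence or absence therefore reports on the very event you are asking about, and the synonymous hairpin mutant leaves no detectable cleavage product.

That allele does cause trouble when people use the size of a growth rescue to judge how much cleavage matters. It creates a 3′ splice site that the cell uses, and in cells lacking BDF1 it rescues less in 0.6 M NaCl than a four-codon in-frame deletion. For that question you would use the deletion.

Your legend, though, says only that the hairpin is needed for cutting. Nothing in it rests on the size of a rescue, so a second allele isn't required. Grow and treat both strains alike, load comparable amounts of RNA, and include your usual loading control. Check that the wild-type lane shows the fragment and that full-length BDF2 RNA is visible in the mutant. Then make the figure with the two strains you have.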